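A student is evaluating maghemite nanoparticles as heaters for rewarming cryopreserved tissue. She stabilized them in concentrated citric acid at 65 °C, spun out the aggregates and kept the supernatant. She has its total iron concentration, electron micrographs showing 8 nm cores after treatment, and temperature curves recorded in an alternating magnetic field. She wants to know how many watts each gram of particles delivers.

**1. Why can't the iron assay supply the particle mass?**

Warm citric acid etches the cores into dissolved complexes and ultrasmall fragments, which the assay counts but which barely heat. They often hold about half the iron, so her answer could be twofold too low.

**2. What should she do instead?**

She should freeze a known volume, V, of the supernatant at 250 K and record its moment up to 5 T. After subtracting water and holder backgrounds, she extrapolates the linear high-field region to zero field to get the spontaneous moment, m₀. The magnetic oxide concentration is c = m₀/(σV), with σ about 50 A·m²/kg for these cores. SI inputs give mg/mL. She then divides heating power, corrected for background and losses, by the grams of magnetic oxide heated.

**3. How can she check the answer?**

She calculates the magnetic fraction, F = 0.70c/(total iron concentration), for each batch. A citrate-free dispersion of the same particles should give nearly one. Otherwise, she must revisit σ and her calibrations.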